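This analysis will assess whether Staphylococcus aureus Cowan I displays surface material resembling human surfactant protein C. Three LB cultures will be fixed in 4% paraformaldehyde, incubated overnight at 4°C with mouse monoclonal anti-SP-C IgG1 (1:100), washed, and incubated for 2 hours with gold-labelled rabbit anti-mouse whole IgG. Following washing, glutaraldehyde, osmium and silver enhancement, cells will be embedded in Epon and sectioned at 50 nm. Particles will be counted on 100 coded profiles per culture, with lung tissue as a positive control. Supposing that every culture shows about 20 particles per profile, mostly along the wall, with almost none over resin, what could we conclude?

Cowan I is exceptionally rich in protein A, a wall-anchored protein that binds the Fc region of rabbit IgG strongly. Our gold conjugate is whole rabbit IgG, so it can attach to these cells without any primary antibody. Mouse IgG1 binds protein A only weakly, but that does not help when the secondary binds directly. Paraformaldehyde cannot be relied on to destroy this activity, and glutaraldehyde comes only after labelling.

About 20 particles along each wall is therefore what we would expect even with no SP-C-like material present. Clean resin says little, since it is added after labelling, and the lung control shows only that the reagents work. Replication and coded counting would faithfully measure the same artefact.

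We could conclude only that the wall binds our reagents. We will first omit the primary, expecting much of the labelling to persist. We will then repeat with a gold-labelled F(ab')2 secondary and a strain lacking protein A and Sbi. Only labelling that clearly exceeds an isotype-matched control under those conditions would suggest an SP-C-like epitope.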